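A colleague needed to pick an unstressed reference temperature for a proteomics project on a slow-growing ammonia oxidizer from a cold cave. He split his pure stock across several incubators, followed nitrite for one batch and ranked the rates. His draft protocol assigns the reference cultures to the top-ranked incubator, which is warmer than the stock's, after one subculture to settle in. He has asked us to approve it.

Most people would likewise pick the fastest batch and acclimate once. However, cold-adapted oxidizers can sprint at an unsustainable temperature and go on weakening after their second passage, so his reference proteome might come from failing cells. Support for this is narrow, which calls for a direct check.

Before harvesting, he should complete at least three passages at that temperature, its neighbors and the stock temperature, matching dilution and transfer nitrite. The reference should be the fastest condition whose ln(nitrite) slope stays level relative to the stock's. Any cold comparison cultures need about a year in the schedule.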